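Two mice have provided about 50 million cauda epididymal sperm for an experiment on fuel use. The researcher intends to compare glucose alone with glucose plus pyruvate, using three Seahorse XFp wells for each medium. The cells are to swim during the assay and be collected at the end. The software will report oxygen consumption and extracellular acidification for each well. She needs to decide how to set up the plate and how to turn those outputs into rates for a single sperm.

Load about 8 × 10⁶ unattached sperm per 200 µl well, and divide each rate by the number in 2 µl. Both choices follow from how a reading arises.

The probe descends and isolates a 2 µl chamber. If N sperm are evenly dispersed, their concentration is c = N/200 µl, and the number enclosed is

n = c × 2 µl = N/100.

With each contributing a rate r, the instrument reports R = rn. Therefore,

r = R/(c × 2 µl).

The tempting R/N is 100 times too low. Likewise, one million sperm, enough when anchored to the floor, give n = 10,000. Reaching 80,000 takes eight million.

Such crowding is tolerable because the isolation is brief. Raising the probe and mixing replaces the oxygen consumed, keeping basal rates steady for about 50 minutes.

To apply this result:

1. Adjust the sperm to 100 × 10⁶/ml, handling them with wide-bore tips. Put 80 µl in each of six uncoated wells.
2. Centrifuge for one minute at 1,300 × g, reverse the plate's orientation, and repeat.
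3. Remove the supernatant and resuspend in 200 µl of modified Tyrode's containing the chosen fuels, at 37°C and pH 7.4, with NaCl substituted for bicarbonate and HEPES. Fill both blanks with medium.
4. Allow 12 minutes for equilibration. Program a two-minute mix, one-minute wait and three-minute measurement per cycle.
5. Take R as the mean of cycles three through six, since the first two tend to be unstable.
6. Check for drift and for complete oxygen recovery. If recovery falls short, extend mixing or reduce the load.
7. Mix each well after the run and count 10 µl to obtain c.

The derivation assumes uniform dispersion, so sinking cells would cause r to be overestimated. Support for this load is limited to one strain and one instrument model, making a titration sensible elsewhere. Judge the collected cells' motility against a time-matched aliquot, because its preservation is unproven.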